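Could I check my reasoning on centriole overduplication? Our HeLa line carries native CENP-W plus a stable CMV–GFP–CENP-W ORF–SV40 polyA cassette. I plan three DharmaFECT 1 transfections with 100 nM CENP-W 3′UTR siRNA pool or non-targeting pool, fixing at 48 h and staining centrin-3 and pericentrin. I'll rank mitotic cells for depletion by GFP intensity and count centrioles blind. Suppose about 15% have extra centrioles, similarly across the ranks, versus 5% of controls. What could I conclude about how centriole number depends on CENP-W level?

You couldn't conclude anything about dose dependence, because GFP won't report depletion here. Your siRNAs target the native 3′UTR, which the ORF–SV40 cassette lacks, so native CENP-W falls while the tagged protein persists. Your ranks therefore reflect transgene expression.

That makes this effectively a rescue experiment. If the fusion works, it should protect the cells, so 15% versus 5%, even in bright cells, could mean an off-target effect. Alternatively, the fusion may function poorly, leaving a real depletion phenotype. I'd run parental HeLa alongside to see whether it rescues at all. For dose dependence, titrate the siRNA in parental cells and measure native CENP-W directly.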